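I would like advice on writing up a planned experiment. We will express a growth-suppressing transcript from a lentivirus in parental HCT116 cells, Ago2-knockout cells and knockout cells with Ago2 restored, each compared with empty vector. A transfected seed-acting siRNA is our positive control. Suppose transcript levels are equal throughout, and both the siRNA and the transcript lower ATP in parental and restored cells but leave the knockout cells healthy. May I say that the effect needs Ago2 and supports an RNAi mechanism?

Yes, that is the right reading. The trouble with Ago2 experiments arises when an expressed transcript keeps killing after Ago2 is removed and someone calls it RNAi-independent. In human colon cancer cells, expressed shRNAs also stay toxic under conditions that block transfected siRNAs. Results differ between labs, which is why a failed rescue calls for checking an expressed control in one's own cells.

In your scenario, however, the knockout cells stay healthy with the transcript itself. There is no remaining toxicity to explain, so whatever keeps those hairpins active has no bearing on your conclusion. Equal transcript levels show that the protection is not due to poor expression, and the return of toxicity with restored Ago2 ties it to that protein.

Go ahead with the design as it stands. Normalize ATP to empty vector within each genotype, plot the three genotypes together, and show the expression and siRNA data beside them. With that outcome, write that the transcript's toxicity requires Ago2 in these cells, supporting an RNAi mechanism.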